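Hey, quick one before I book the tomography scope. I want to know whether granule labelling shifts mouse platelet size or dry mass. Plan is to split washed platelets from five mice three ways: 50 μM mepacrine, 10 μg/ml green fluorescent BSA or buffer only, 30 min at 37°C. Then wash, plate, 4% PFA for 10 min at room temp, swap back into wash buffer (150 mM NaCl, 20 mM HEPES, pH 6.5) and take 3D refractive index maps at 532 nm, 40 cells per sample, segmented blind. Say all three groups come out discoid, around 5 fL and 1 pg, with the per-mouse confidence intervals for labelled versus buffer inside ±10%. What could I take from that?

The step I'd think about is the PFA, since fixation can shift volume and refractive index somewhat. But all three arms get the same ten minutes and are imaged in the same buffer, so any offset is shared. To hide a labelling effect, fixation would have to move labelled cells differently from controls, by just enough to cancel it, for two unrelated labels. That's unlikely, especially for dry mass, which doesn't change when water moves in or out. Your numbers also make sense: 1 pg in 5 fL is 200 mg/ml, an ordinary cellular concentration, and discoid shape argues against much swelling or activation.

With paired samples, blind segmentation and intervals calculated per mouse, you'd have positive evidence of equivalence within your margin. You could conclude that neither mepacrine nor fluorescent BSA, at these doses for 30 minutes, shifts mean platelet volume or dry mass by more than about 10%, and that the cells stay discoid. Describe them as fixed platelets in the methods, and go ahead and book the scope.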